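Can an endpoint chosen for ordinary animals be reused for a modified strain? Mice bearing human antibody receptors can have unusually low lung counts two weeks into tuberculosis infection, without treatment, so the customary harvest may understate protection. The reason is unknown, but the general point is that a stock can differ in ways nobody selected.

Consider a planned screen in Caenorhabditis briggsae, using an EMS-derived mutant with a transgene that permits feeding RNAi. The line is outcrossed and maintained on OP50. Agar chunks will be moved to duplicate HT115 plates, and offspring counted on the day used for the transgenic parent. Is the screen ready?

Here again, an endpoint is applied to a stock whose untreated behaviour in the assay is unmeasured, so its own oddities would enter the results. The mutant stands where the mice stood, and counting day replaces the harvest, with no common mechanism implied. Slow growth would lower the counts and be misread as a fertility role for the gene.

In C. elegans, a background mutation in the copper importer chca-1 has little effect on OP50 but doubles development time on HT115 without RNAi. For C. briggsae this is only a suspicion, but a baseline alone would not reveal which mutation caused a delay. Before screening, time several outcrossed lines, the parent and an independent allele made in that parent on both foods. Use bleached eggs, because chunks carry OP50, and 1% can mask the C. elegans defect. Proceed with lines that match the independent allele on pure empty-vector HT115.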